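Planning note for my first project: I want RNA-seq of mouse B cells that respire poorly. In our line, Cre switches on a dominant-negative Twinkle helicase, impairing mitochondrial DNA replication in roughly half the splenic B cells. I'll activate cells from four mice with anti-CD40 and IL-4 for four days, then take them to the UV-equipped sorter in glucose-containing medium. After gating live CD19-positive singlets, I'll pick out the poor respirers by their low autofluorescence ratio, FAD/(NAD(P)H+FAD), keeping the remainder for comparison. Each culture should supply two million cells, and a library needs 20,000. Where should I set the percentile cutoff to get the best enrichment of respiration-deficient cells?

Cell supply hardly constrains the cutoff. Even the lowest 5% of two million cells is 100,000 before losses, comfortably above the 20,000 required. What matters is whether a low ratio identifies the deficient cells.

That expectation comes largely from acute respiratory inhibition in unlabeled cells: NADH accumulates, flavins become reduced and less fluorescent, and the ratio falls. It requires that the two channels report those cofactors and that respiration dominates the differences between cells. The UV laser permits NAD(P)H detection, and live singlet gating removes dead cells and doublets, but neither establishes those conditions.

Here, mitochondrial DNA is diluted over four days of proliferation. Cells have time to adapt, regenerating NAD+ through lactate production and changing their mitochondrial and flavoprotein content. Mitochondrial NADH may still rise, but the signal also includes NADPH and varies with activation and differentiation. In these dim cells, the low tail could therefore select an activation state, which RNA-seq would misleadingly attribute to poor respiration.

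The flavin channel raises a sharper problem. From memory, a commonly used conditional dominant-negative Twinkle allele also expresses GFP through an IRES, although the description does not establish that for this line. GFP overlaps flavin fluorescence and is usually much brighter. If present, it would inflate the apparent FAD signal specifically in mutant cells, so a low-ratio gate would enrich the normal cells. Tightening the cutoff would only worsen that error. Even without GFP, taking a small tail from a half-mutant culture leaves the remainder nearly half mutant, weakening the comparison.

The risk of sorting the wrong population is too substantial to choose a percentile yet. First check the allele for a reporter and, if one is present, sort positive against negative cells instead of using the ratio. Then, before making libraries, measure mitochondrial DNA and oxygen consumption in a pilot sort of those fractions, or of ratio quartiles if there is no reporter, and use only gates that demonstrably separate poor from normal respirers.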